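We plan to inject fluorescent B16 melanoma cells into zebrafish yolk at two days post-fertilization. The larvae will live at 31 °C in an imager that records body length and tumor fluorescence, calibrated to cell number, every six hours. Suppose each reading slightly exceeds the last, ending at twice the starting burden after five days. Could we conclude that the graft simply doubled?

Summarizing five days with one ratio can mislead, because anything that rises and recedes between observations leaves little trace. B16 yolk grafts can expand for three days and then shrink abruptly, probably through host rejection, so their final size can understate their growth. Labs see different curves, and each needs to check its own.

But a peak needs a gap to hide in, and your imager leaves none long enough. A rise and fall lasting days would be obvious in readings six hours apart. If they climb throughout, divide final burden by starting burden and report a net doubling in yolk under your conditions.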